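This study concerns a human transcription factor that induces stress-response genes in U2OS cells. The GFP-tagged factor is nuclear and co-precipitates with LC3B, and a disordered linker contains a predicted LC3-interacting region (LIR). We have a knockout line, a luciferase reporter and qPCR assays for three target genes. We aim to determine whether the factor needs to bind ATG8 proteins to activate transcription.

**Constructs.** We will build two mutants in parallel. One will carry alanines at the core's aromatic (0) and aliphatic (+3) positions. The other will lack positions −1 through +8, adjusted using conservation and a model of the bound peptide to spare folded domains and localization signals. FLAG will replace GFP.

**Rationale.** The alanine mutant could lose LC3B yet keep enough other ATG8 partners to work normally. Checking only LC3B would then lead us to dismiss a real requirement.

**Binding.** Wild type and each mutant will be separately co-expressed with GFP alone and with GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. After efficient nuclear extraction and GFP capture, we will blot inputs and eluates for FLAG, GFP and endogenous p62, our control for functional bait. Reduced wild-type binding to LC3B F52A/L53A will support a LIR-type interaction.

**Primary criterion.** For each paralog, we will divide eluted FLAG by input FLAG and by eluted GFP, then express the result relative to wild type. A mutant will count as binding-deficient only if binding falls strongly and reproducibly for every paralog that wild type binds. Abundance, localization and turnover must be normal. If both mutants retain binding, we will revisit the boundaries or seek another site.

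**Function.** Both mutants will enter reporter and knockout-rescue assays. Normal activity with residual binding will be recorded as inconclusive. If the alanine mutant meets the primary criterion, we will prefer it as the smaller change.

**Independent checks.** We will confirm DNA binding and deplete several paralogs individually. Removing a relevant paralog should lower wild-type activity and affect the deletion less.

**Limitations.** Support for this deletion rests on one protein, largely under overexpression, and the role of flanking contacts is unproven. Our own binding panel will establish whether these boundaries suit our factor.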